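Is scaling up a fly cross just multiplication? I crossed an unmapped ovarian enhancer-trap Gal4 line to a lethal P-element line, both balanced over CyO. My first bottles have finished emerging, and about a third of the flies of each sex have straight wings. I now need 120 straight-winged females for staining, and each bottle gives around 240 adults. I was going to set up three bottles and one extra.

An enhancer-trap insertion can be a mutant allele of the gene it lands in. For instance, 109-30-Gal4 occupies *sickie* and fails to complement lethal sick^NP0608, which takes the expected straight-winged third down to about zero.

Your own bottles already exclude that kind of lethality, since flies carrying both chromosomes emerge at the full expected frequency. You do not need to map the driver to predict this yield. One sixth of 240 is 40 suitable females per bottle, so go ahead with three bottles and your extra.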